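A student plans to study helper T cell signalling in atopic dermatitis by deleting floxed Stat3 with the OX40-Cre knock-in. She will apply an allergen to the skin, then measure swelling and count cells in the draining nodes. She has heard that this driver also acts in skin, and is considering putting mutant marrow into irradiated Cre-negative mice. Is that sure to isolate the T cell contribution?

**1. Can she count on the transplant?**

No, although it is the sensible place to start if her keratinocytes are recombined. The driver does recombine a Rosa26 reporter in healthy epidermis and hair follicles, and Stat3 might be cut there too. Cre-negative hosts keep their keratinocyte Stat3, but marrow supplies many lineages. A phenotype that follows the donor therefore implicates marrow-derived cells without proving that T cells are responsible.

**2. What should she measure beforehand?**

She should quantify deleted and intact Stat3 by PCR in sorted keratinocytes, T cells and B cells from unchallenged carriers and Cre-negative littermates. Deletion in B cells or those littermates suggests a germline event. An ear punch includes epidermis, so its deleted band cannot establish one.

**3. How should the result guide her?**

If non-T cells in skin and node remain unrecombined, intact mice will serve. If keratinocytes are recombined, a simple littermate comparison mixes two effects. She should then try the transplant, including control marrow and wild-type marrow in mutant hosts, and see whether the phenotype follows donor or host.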